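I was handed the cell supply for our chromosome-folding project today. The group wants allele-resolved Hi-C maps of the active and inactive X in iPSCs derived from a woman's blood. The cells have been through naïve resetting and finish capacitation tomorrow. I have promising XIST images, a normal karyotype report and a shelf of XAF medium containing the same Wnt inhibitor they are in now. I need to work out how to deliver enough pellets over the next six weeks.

What matters is whether the X is still silent on the day I crosslink. The karyotype cannot tell me that, and Hi-C would blend eroded chromosomes into the supposedly inactive map.

Using up the XAF is tempting, but ongoing Wnt inhibition will not hold the silencing. My schedule approaches the point where XIST may vanish in that medium. I will therefore expand in E8, on Geltrex under 5% oxygen, and take pellets as soon as I can, since E8 only buys time.

Tomorrow I need frozen stocks, RNA and coverslips. I will run XIST qPCR every few passages, and image XIST, XACT and H3K27me3 together at the outset, around day 21 and alongside the pellets. I will count nuclei as eroded when both cloud and domain have gone and XACT is biallelic. I must not penalize a second XACT signal alone, because newly silenced chromosomes sometimes retain it.

The medium preference is not established across donors. If my eroded count keeps climbing, I will restart from the freezer. I also need to determine which allele is silent.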